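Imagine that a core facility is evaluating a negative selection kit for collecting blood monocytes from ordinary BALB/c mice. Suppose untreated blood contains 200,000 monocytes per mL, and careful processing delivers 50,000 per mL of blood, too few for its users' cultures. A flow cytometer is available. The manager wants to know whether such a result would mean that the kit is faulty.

Start with how the final count arises. If blood holds C target cells per mL and selection retains a fraction R, the yield is Y = C × R. Here R would be 50,000/200,000, or 0.25. That establishes a loss without identifying its cause.

Now let a fraction f of the starting cells carry platelets. If those are recovered at rate a, and free cells at rate b, then

Y = C × [f × a + (1 − f) × b].

Selection tends to remove whatever is stuck to the cells it captures, so a might be lower than b. A low R could thus come from poor recovery of free cells or from loss of aggregates.

For neutrophils from human FcγRIIA transgenic mice, depleting donor platelets can multiply Y by two or three, on scant evidence. This might work by lowering f or by raising C, and Y alone cannot separate them. For BALB/c monocytes, it only suggests a risk to check.

1. Count monocytes and their CD41-positive share before and after an untreated isolation, using a marker such as CD115.
2. Examine the starting share, f. Even losing every aggregate would remove only that fraction of the input. If f is small, those aggregates cannot explain a 75% loss, so troubleshoot the kit and handling.
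3. If f is large and yield remains limiting, pilot platelet depletion alongside isotype-treated donors. An unoptimized starting regimen is about 2 µg/g of anti-GPIbα intravenously, several hours to a day before collection. Watch for bleeding and confirm more than 90% depletion with CD41.
4. Measure C and Y in both groups, so that better recovery can be distinguished from higher blood counts. Compare activation and performance in culture too.

The manager should measure f before rejecting the kit or treating any mice, and adopt depletion only if it increases yield without altering activation or the cultures.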